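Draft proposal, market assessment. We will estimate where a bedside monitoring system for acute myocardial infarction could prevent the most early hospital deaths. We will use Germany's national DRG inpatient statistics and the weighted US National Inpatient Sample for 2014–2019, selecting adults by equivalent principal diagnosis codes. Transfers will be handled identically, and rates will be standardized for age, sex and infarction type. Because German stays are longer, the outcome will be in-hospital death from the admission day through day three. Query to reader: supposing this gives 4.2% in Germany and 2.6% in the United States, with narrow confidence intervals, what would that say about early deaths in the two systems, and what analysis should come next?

Comparing inpatient death rates works best within one system, where the same kind of patient becomes a record at the same point in care and remains visible for the same time. I need to see whether both conditions survive crossing the Atlantic.

The end of observation looks reasonably sound. Stopping at day three removes most of Germany's extra time to record deaths. Some Americans go home sooner, but they are selected for stability, and very few would die within the remaining day or two. Identical transfer rules and standardization reduce other obvious differences. More liberal diagnosis of small infarctions could dilute the US rate, though adjusting for infarction type should absorb part of that.

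The start of observation troubles me more. An American who arrives in shock and dies in the emergency department before admission generally never enters the National Inpatient Sample. In Germany, a comparable patient receiving intensive emergency treatment is much more likely to be billed as an inpatient, even if death follows within hours. Matching codes cannot recover a missing record, and shortening the window increases the weight of exactly these deaths.

Could that be large enough? The gap is 16 deaths per thousand admissions, and infarction mortality is concentrated in the first hours, so it could explain a substantial share. Narrow intervals offer no protection. An excess confined to the admission day would fit this explanation, while one persisting afterwards would be harder to attribute to it. These earliest patients may also die before a ward monitor could help.

I would read the result as higher recorded inpatient mortality in Germany, without concluding that early survival is worse or the market larger. I am confident the entry rules differ, but unsure how much they explain. Next, recompute the comparison by day of death, adding US infarction deaths before admission from the Nationwide Emergency Department Sample to both numerator and denominator.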